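Few eggs after a flash of light might suggest that a mutant worm's egg-laying neurons signal poorly. But two copies of wzIs30, the transgene that makes those neurons light-sensitive, sometimes disturb their development, for unknown reasons. The tool itself could be lowering the count.

Wheat geneticists locate markers by seeing which vanish from lines with shortened chromosomes. Line 1AL6 keeps some that it should have lost, probably on another chromosome, and these get assigned to the wrong region.

Both stocks differ from their descriptions in a way that reaches the measurement.

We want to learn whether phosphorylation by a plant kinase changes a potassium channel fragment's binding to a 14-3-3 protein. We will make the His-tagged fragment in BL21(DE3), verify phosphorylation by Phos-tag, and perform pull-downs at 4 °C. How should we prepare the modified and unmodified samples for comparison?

The word "unmodified" rests on trust in a stock, and anything that stock does unnoticed will distort the comparison. The parts match in logic, though not in mechanism.

- The worm strain and wheat line correspond to BL21(DE3).
- Damaged neurons and retained DNA correspond to phosphate attached before purification.
- The false defect and wrong position correspond to a shift wrongly credited to the kinase, and binding wrongly called independent of phosphate.

Such a fragment can leave E. coli phosphorylated despite having no kinase domain. The host is probably responsible, but evidence is limited. Check for a phosphatase-sensitive slow band first. If you find one, treat the batch with untagged alkaline phosphatase, repurify on Ni-NTA and recheck. Split it into kinase and mock reactions, and attribute to the kinase only the shift gained beyond the starting level.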